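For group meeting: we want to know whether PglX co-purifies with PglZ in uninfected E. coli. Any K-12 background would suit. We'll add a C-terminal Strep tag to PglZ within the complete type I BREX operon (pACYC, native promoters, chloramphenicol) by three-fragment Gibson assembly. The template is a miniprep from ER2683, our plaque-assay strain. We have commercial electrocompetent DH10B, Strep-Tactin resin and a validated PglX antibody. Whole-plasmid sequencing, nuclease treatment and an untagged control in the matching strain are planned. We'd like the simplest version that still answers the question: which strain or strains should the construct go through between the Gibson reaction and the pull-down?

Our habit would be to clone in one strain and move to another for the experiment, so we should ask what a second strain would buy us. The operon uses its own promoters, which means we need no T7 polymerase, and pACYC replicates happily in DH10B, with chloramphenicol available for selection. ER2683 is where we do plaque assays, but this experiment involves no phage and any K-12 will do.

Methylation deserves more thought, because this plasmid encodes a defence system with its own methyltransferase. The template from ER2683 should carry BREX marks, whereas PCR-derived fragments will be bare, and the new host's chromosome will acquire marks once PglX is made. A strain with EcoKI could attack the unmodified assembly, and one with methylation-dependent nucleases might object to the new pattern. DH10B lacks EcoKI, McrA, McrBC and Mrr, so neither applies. But does excluding those two conflicts show that DH10B tolerates an active defence system? It doesn't, and if the operon harms it some other way, the surviving colonies will tend to hold broken copies. The genotype can't settle this. It took experiments to find that type I BREX assemblies recovered in DH10B tend to carry inactivating mutations, while direct transformation into ER2683 gives correct clones. That evidence is narrow, and the cause untested.

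ER2683 already maintains our parent plasmid, so one strain is still enough. We will make competent ER2683, transform the Gibson product straight into it, sequence the whole plasmid from several colonies, and do the pull-down there alongside the untagged parent.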